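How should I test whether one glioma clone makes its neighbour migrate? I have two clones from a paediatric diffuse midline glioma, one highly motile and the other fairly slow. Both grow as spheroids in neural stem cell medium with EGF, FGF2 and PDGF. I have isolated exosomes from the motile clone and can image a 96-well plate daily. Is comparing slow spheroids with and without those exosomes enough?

That comparison could give you a false negative. Your slow clone makes exosomes too, and its medium is full of growth factors, so extra exosomes may have nothing to add. From the first plate, also turn down its secretion and ask whether donor exosomes bring migration back.

1. Titrate the neutral sphingomyelinase inhibitor GW4869 on the slow clone. Try 10–20 µM, and accept only a dose that leaves cells viable for the full assay.
2. Verify that fewer vesicles are released per cell. Expect a third or more of the output to remain, since other biogenesis routes continue. If no tolerated dose lowers release, the design will be uninformative.
3. With equal DMSO throughout, prepare A (vehicle and plain liposomes), B (vehicle and donor exosomes), C (GW4869 and liposomes) and D (GW4869 and donor exosomes).
4. Use exosomes from untreated donors, starting at 10 µg/mL of protein. Add them at plating and every 48 hours, with GW4869 always present in C and D.
5. Image daily for up to a week, normalising each spheroid's migrated area to time zero.
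6. Make rescue, D − C, your primary comparison. B − A gives simple addition, and A − C gives inhibition. If inhibition is clear, the fraction rescued is (D − C)/(A − C).
7. Test (D − C) − (B − A) across independent experiments to learn whether suppression uncovered a response.

If D beats C while B looks like A, the exosomes can sustain migration when the recipient's supply is reduced. You cannot conclude that they accelerate untreated cells. To learn whether the donor is special, also add back an equal amount of the slow clone's exosomes under inhibition.

GW4869 alters ceramide metabolism, so slowing without rescue might be unrelated to exosomes. Check with RAB27A knockdown. A mock isolate from cell-free medium, a proliferation assay and reduced growth factors are also sensible, though unvalidated here. The evidence for this approach is narrow, and saturation is only a plausible explanation.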